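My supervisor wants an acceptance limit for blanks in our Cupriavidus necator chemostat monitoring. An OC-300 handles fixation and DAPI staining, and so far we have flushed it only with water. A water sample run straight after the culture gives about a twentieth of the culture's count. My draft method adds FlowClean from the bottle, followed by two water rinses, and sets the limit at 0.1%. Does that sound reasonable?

Counts like these probably arise when cells cling to the shared syringe, chambers and tubing, then come loose in the next liquid. Undiluted FlowClean does little more about that than water. With two rinses it can also distort the following sample's DAPI pattern, as can a 10% solution, presumably because some enzyme and detergent stay behind.

Change both parts of your draft. First, make the wash 1%, using 2.5 mL FlowClean and 247.5 mL ultrapure water. Run it along the entire sample route, right up to the cytometer, after every measurement, and follow with two ultrapure water rinses.

Second, drop the 0.1% limit, because about 1–4% will remain. Base your limit on roughly ten culture and blank pairs taken through the whole staining cycle, expressing each blank's concentration as a percentage of the culture before it.

Experience with this wash covers few organisms, and yours may improve only slightly. Before signing off, also verify that DAPI versus forward-scatter patterns agree with manual and water-washed controls as closely as replicates do.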